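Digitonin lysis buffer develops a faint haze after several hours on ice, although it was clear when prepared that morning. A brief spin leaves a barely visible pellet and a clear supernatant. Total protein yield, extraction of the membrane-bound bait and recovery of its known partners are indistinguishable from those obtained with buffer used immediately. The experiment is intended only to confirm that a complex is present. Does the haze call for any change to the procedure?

No change is needed. Digitonin commonly precipitates a little on ice, and the unchanged extraction and partner recovery show that enough remains in solution. Keep making the buffer on the day, spin out any haze and use the clear supernatant, including for washes, so that precipitate does not collect with the beads.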